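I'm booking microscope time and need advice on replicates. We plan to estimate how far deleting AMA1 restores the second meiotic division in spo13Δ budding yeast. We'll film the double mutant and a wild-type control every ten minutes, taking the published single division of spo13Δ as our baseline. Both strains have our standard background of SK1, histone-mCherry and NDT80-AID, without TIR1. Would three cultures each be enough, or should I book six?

The number depends on what you are subtracting, and your baseline comes from cells lacking a modification that your own cells carry. A tag can reduce a protein's supply with little consequence until another mutation makes the cell sensitive to it. A healthy control won't expose that bias, and replication only measures it more precisely.

Here the protein is Ndt80, which induces Ama1 and is degraded with its help. Expect about half of tagged spo13Δ cells to divide twice with AMA1 intact. Your analysis would assign all of those to the deletion, whose added effect in that background is nearer twenty percentage points.

The uninduced degron lowers Ndt80 about tenfold, even without TIR1. It hardly disturbs wild type but strongly suppresses spo13Δ, so a standard background doesn't cancel it. Spend your booking on eight genotypes: wild type, each single mutant and the double, all with and without the tag. Begin with tagged spo13Δ and the untagged double. Three independent cultures each is a reasonable start, and their scatter will tell you whether to add more. Collect stage-matched samples for an anti-Ndt80 blot, and calculate double minus single separately within each background.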